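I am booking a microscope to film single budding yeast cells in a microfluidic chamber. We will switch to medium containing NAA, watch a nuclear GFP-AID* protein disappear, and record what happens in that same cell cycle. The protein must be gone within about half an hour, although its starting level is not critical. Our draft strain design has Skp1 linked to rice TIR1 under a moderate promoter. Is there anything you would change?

Linking Skp1 to TIR1 is the obvious way to speed ligase assembly, but in S. cerevisiae it can slow degradation instead. Nuclear clearance may take two hours, longer than a typical cell cycle. Use plain TIR1, which should need only tens of minutes, and accept a baseline perhaps a third lower than the fusion would preserve. Evidence beyond simple reporters is thin, so film both designs and a receptor-free control first. Switch to 1 mM NAA, image every three minutes, and divide each nucleus's background-subtracted signal by its starting value to confirm the timing.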